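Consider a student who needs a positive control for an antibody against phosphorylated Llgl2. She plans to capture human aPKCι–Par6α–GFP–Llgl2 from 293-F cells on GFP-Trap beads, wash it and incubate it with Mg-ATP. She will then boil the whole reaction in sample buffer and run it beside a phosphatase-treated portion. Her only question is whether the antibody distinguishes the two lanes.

Question 1. When does adding ATP directly to this washed complex spoil an experiment?

It does so when the aim is to measure how much Cdc42 and Crumbs accelerate release. ATP alone dislodges about 80% of aPKC–Par6 within minutes, leaving little range for a regulatory effect. In that setting, the complex is preloaded with Mg-ADP so that efficient dissociation needs the regulators as well as ATP.

Question 2. Does that difficulty affect this student?

It does not, because she is comparing neither regulators nor release rates. She needs phosphorylated Llgl2, and it makes no difference how soon the kinase leaves afterwards. Since she boils the entire reaction, the Llgl2 reaches the gel in either case. An ADP preload would merely restrain a reaction that she wants to proceed.

Question 3. How should she prepare and read the control?

She should add Mg-ATP straight to the washed beads, prepare the phosphatase-treated portion, and confirm equal loading with a GFP blot. If the signal is strong in the ATP lane and disappears with phosphatase, she should accept the sample as her positive control.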